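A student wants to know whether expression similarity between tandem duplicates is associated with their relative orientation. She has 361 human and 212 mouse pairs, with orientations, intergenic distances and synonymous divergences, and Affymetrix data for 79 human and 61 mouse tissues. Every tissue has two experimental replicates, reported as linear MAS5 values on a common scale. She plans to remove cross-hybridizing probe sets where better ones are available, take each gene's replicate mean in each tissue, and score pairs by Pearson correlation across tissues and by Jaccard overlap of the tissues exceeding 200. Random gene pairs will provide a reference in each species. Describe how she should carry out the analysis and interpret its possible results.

I first wonder whether averaging replicates could distort similarity. These are linear values on a common scale, so their mean estimates the same quantity with less noise. It could move borderline tissues across 200, but to create an orientation effect it would have to treat the orientation classes differently, and I see no reason it would.

What else separates duplicates from random pairs? Duplicates share sequence, so residual cross-hybridization inflates their similarity without cancelling against the reference. That should mainly affect young pairs, and she can size it by dropping those that retain suspect probe sets. Duplicates also share ancestry and neighbourhood, so exceeding random pairs says nothing about orientation itself. That comparison must be made among duplicates, allowing for age and distance, which she has the data to do.

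So I would proceed as planned, separately in each species. She should average replicates, compute both scores, and set aside pairs in which neither gene ever exceeds 200, since Jaccard is undefined and correlation is largely noise. After comparing with random pairs, she should compare parallel, convergent and divergent pairs, then model each score against orientation, log distance and synonymous divergence, flagging saturated divergences. I expect duplicates to be more similar than random pairs. An orientation effect surviving adjustment would support an association, with close divergent pairs suggesting shared promoters. One that vanishes would point to age or spacing. No difference would argue against a large effect, within the intervals that the rarer orientations allow.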